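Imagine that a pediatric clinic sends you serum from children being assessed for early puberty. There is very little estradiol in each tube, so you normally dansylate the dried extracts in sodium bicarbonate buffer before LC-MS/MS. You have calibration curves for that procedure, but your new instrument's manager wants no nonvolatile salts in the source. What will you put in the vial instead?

Use quinuclidine free base in acetonitrile, enough to neutralize the HCl released, starting at 60 °C for 15 minutes. That should preserve your yield. You probably thought of 4-dimethylaminopyridine, or DMAP, but it sacrifices roughly a third of the dansyl product, and over half with pyridine-3-sulfonyl chloride. No internal standard brings that signal back. DMAP works with the activated aryl fluoride MPDNP-F, so remember to fit the base to the reagent. This advice rests on little data, so check your absolute peak areas against a buffer reaction, desalting both alike.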